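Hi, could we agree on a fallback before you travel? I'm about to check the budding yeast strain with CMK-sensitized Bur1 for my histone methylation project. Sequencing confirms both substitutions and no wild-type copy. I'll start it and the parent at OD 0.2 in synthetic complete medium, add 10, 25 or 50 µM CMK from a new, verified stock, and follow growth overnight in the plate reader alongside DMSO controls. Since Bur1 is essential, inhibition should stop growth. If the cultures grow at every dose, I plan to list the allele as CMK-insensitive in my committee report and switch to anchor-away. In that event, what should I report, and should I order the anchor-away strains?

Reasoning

Your sequencing rules out a surviving wild-type copy, and the verified stock makes bad compound unlikely. What remains is whether growth overnight would mean that Bur1 was never inhibited.

CMK is a reactive chloromethyl ketone, and you are adding it once to a living culture. Cells can take it up, consume it through thiols such as glutathione, and pump it out. Meanwhile, they keep making new Bur1, so irreversible inhibition lasts only while enough free drug remains to catch the new protein. OD 0.2 already means a few million cells per millilitre, and any growth increases their capacity to remove the drug. Synthetic medium avoids some of the reactive material in rich medium, but does nothing about the cells themselves. Even 50 µM could therefore give a temporary slowdown followed by a dense culture in the morning, although some labs see this fading in liquid and others do not. Starting so high also leaves few doublings before saturation, allowing the controls to plateau while treated cells catch up.

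The allele could truly be insensitive, but this assay would not distinguish that from fading or partial inhibition. I think the risk of a false negative is substantial, though I cannot predict how fast the drug will disappear. For histone methylation, a few hours of good inhibition may be all you need.

If everything grows, report "no sustained growth arrest after a single dose of 10 to 50 µM CMK at starting OD 0.2, with kinase inhibition untested." Then repeat from about OD 0.005, replenishing CMK and comparing full curves with the parent. Also check a Bur1-dependent mark, preferably Spt5 phosphorylation, within an hour of dosing at the density you will use for your experiments. Hold off on the anchor-away strains, and order them only if both tests show no effect specific to your allele.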